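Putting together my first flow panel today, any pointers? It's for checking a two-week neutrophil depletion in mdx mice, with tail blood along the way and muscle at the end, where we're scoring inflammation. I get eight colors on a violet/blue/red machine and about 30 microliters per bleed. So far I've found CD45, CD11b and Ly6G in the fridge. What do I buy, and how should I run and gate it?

Buy Ly6C, CD115, Siglec-F, CD64, a fixable viability dye, Fc block, and compensation and counting beads. Choose colors around your existing three, giving CD115 and CD64 bright ones. Depleting antibody masks Ly6G, so you need to find neutrophils without it.

Collect blood into EDTA, block, stain cold for 25 minutes, then lyse red cells. Weigh and mince muscle, digest in collagenase and DNase for 45 minutes at 37°C, and filter before staining.

Gate live CD45+ CD11b+ singlets, then separate Siglec-F+ eosinophils, monocytes (CD115+ in blood, Ly6C high in muscle) and CD64+ muscle macrophages. Neutrophils are the remaining Ly6C intermediate cells with fairly high side scatter. Report counts per microliter or milligram.

Compare monocytes with isotype-treated mdx mice too, since murinized anti-Ly6G can raise them, possibly skewing inflammation scores. If they rise, confirm with a regimen that leaves them stable.

Practice on an untreated mdx mouse to titrate antibodies and set fluorescence-minus-one gates, and bleed just before doses to catch rebound.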